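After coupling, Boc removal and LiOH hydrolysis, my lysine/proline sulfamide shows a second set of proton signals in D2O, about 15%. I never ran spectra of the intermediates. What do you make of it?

My best bet is a diastereomer formed by partial epimerisation, during either the LiOH step or the coupling. Sulfamido esters can close in base to a five-membered sulfahydantoin, which can epimerise before reopening. Suspect the coupling if you heated a sulfamoyl oxazolidinone for hours with excess amine base, which may scramble the alpha centres. Rotamers are tempting with proline, but rotation about the sulfamide bond is normally fast, so they are only likely if your proline nitrogen is acylated.

Run LC-MS with a shallow gradient first, using HILIC if the compound elutes at the front. Two peaks with the same mass point to an epimer. A component 14 units heavier is leftover methyl ester, with a singlet near 3.7 ppm, and needs a little more hydrolysis. One 18 units lighter suggests the cyclised product, which mild aqueous base may reopen. Cleavage to free amino acids is also possible, and spiking the NMR sample with proline and lysine will check that.

If you see just one peak, run an EXSY or ROESY spectrum. Exchange cross peaks between the two sets mean conformers, and you have nothing to fix. Signals that broaden or merge at 70 °C and return on cooling say the same, though failure to merge proves little. Different protonation states average in water, so they won't explain it.

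For the repeat, take spectra after each step, including any retained intermediate now, because the isomer could have come from the coupling or a starting material. If it first appears after a hot coupling, try a sulfamoyl chloride instead, adding triethylamine last in ice and stirring for 30 minutes at room temperature. Hydrolyse before removing the Boc, using 1.1 to 1.5 equivalents of LiOH per ester in THF and water at 0 °C. The sulfamide NH can consume base, so add more only if it stalls, and acidify cold as soon as it finishes. If hydrolysis still gives the epimer, use tert-butyl esters, which come off with the Boc in TFA, or benzyl esters and hydrogenolysis.

Preparative HPLC may rescue this batch. To confirm an epimer, make a little with D-proline and spike it in. That serves whichever centre has inverted, since enantiomers give identical spectra.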